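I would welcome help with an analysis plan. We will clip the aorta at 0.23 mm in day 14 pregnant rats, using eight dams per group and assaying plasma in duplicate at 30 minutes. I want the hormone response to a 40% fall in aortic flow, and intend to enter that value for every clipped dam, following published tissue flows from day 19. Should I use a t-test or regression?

Either test would inherit a dose assigned from measurements made days after your sample. Responses that begin sharply often ease as the body adjusts, so late values make poor substitutes for early ones. Brain imagers see this with manganese tracer, which can brighten a region within hours and fade overnight, probably through clearance.

Your day 19 figures are that next-day scan, probably moderated by compensation, and they concern tissue flow besides. You would credit a modest restriction with the response to a drastic one.

On placement, 0.23 mm reduces distal aortic flow by about 85%. For 35–40%, start around 0.43 mm and calibrate in pilot dams with a transit-time probe below the clip. Record ten minutes before and five after, and calculate 100 × (1 − flow after / flow before). Adjust the gap until that reaches your target, and use measured reductions in the analysis.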